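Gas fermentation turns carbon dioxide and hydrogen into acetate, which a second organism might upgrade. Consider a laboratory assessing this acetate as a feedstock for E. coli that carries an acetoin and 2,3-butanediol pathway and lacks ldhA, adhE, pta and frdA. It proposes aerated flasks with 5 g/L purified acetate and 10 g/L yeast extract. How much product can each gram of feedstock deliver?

The proposed flasks will grow well and give a misleading answer. This strain makes nearly the same amount of diols on the extract alone. An uncorrected yield flatters the feedstock, while a corrected one is so small that useful acetate might be rejected.

A fair assessment uses defined medium. Combine 5 g/L acetate with one starting addition of 0.88 g/L aspartate, taking care to give the full amount. Complete each liter with thiamine hydrochloride (4.5 mg), nicotinic acid (7.5 mg), calcium pantothenate (6.8 mg), pyridoxine hydrochloride (1.75 mg), riboflavin (0.53 mg), biotin (0.075 mg) and folic acid (0.05 mg).

Even here, background approaches a third of the titer, so cultures without acetate remain essential. With acetoin and butanediol summed, the calculation is:

Net yield = (diols with acetate − diols without acetate) / acetate consumed.

A numerator near 0.25 g/L is normal in flasks. The laboratory should therefore run this medium in triplicate with gas-derived acetate, reagent acetate and no acetate, and judge the feedstock by its net yield relative to the reagent.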